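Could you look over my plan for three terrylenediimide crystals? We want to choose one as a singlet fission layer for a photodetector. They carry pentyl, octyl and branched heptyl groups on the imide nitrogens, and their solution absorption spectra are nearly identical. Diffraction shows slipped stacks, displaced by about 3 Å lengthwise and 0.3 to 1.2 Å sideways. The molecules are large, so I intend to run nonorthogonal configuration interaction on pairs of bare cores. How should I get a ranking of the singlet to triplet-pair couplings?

Before deleting anything, inspect each crystal dimer for side-chain atoms lying close over the partner's π core, and keep the chain through those atoms. Matching spectra show that the chains barely affect one molecule's excitation energy. The coupling depends on what lies between two molecules. In perylenediimides, such contacts can change it up to about twofold at fixed packing. It can rise or fall, so bare cores can give a wrong order that no scale factor repairs.

Then proceed as follows.

1. Wherever there is contact, retain at least an ethyl group in its crystal orientation, and more if the contacting atoms lie further out. Preserve the measured slips and spacing.
2. Compute each monomer's ground, excited singlet, triplet, cation and anion states. CASSCF(8,8) is a starting point, but check that it suits your larger core.
3. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. Omitting them can make the coupling about ten times too small.
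4. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial and final states. Do this for both exciton combinations, since the dark one may dominate.
5. For every packing with contacts, compare V with its value for the full substituent at one affordable level. Lengthen the cap until they agree, then reuse that model. Comparing hydrogen with methyl cannot replace this test, because both can miss the same contact.
6. Rank crystals only where their differences clearly exceed the remaining truncation error. For rates, compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. Hydrogen caps are reasonable for those energies.

The ethyl guideline rests on limited perylenediimide calculations, and the contact explanation is inferred from geometry. Step 5 is therefore essential for your chromophore, especially with the branched chain.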